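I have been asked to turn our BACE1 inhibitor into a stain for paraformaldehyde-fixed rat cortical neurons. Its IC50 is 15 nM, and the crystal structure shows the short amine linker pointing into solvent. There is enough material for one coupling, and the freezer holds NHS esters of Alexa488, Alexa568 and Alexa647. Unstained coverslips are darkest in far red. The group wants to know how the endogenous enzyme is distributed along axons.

Far red is tempting, but I need binding first. The dye will be about as large as the inhibitor, and even on an exposed linker it can shift potency a hundredfold. An Alexa647 conjugate could stain live overexpressing cells yet fail after fixation. I will use Alexa488, a sulfonated rhodamine. That preference rests on narrow evidence, so I must check my own product.

I will assay it beside the parent, with probe-only wells to catch dye fluorescence, and confirm binding by looking for slowed diffusion with enzyme in fluorescence correlation spectroscopy. Occupancy is c/(c + Kd), with c the free probe concentration. At 100 nM, a Kd of 5 nM would fill 95% of sites, while 500 nM would fill 17% before washing. My IC50 will only approximate Kd.

Then I will try 100 to 300 nM on fixed, permeabilized neurons for 15 minutes at room temperature, with unfixed cells alongside. If only those stain, I will label before fixing. I will trust the axonal pattern once both 2 µM unlabeled inhibitor pretreatment and knockout remove it.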